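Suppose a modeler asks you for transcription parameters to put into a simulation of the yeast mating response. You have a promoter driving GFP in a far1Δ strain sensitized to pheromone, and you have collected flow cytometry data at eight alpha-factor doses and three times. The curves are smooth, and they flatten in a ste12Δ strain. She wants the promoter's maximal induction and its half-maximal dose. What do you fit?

If you fit raw fluorescence, you hand her two effects multiplied together. One belongs to your promoter. The other is a general rise in reporter per cell, which can reach three- or fourfold in sensitized strains. It grows with dose, so it can distort both of her parameters. It also needs Ste12, and it persists without Far1, so your mutants don't exclude it.

Repeat the series with a reporter-free strain and two constitutive promoters, say PGK1 and TDH3, matching reporter, locus and background. Keep the shmoos in your gate. At every dose and time, subtract the corresponding autofluorescence, divide by side scatter on a linear scale, and take treated over untreated.

Now look at the constitutive curves. Are they flat, near one? If so, fit your normalized curve. If they aren't, scatter hasn't done the job. Cross-check by dividing your raw fold change by theirs at each point, propagating both errors. Don't simply divide everything by four, because the factor depends on strain, dose and time. Give her both curves, and confirm the induction by measuring mRNA.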